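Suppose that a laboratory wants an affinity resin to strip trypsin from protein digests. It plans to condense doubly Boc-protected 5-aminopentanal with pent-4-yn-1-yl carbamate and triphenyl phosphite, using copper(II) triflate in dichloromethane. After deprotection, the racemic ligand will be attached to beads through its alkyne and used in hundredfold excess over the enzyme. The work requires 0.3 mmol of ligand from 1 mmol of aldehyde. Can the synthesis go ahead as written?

Most readers will worry about the racemate, but a hundredfold excess leaves plenty of ligand even if only one enantiomer binds.

The weaker point is that a temporary protecting group shares a flask with a reagent of the kind that can remove it. Lewis acids can cleave acid-labile groups, and an intermediate that depends on full protection may then be consumed before it undergoes the intended reaction.

This aldehyde carries two Boc groups because it cyclises with only one. Possibly the copper salt returns it to that state. Whatever the cause, the condensation yields 5% or less, so the batch would supply at most 0.05 mmol, a sixth of the requirement, before any later losses.

The plan should therefore be revised, since the second Boc does not make this substrate usable. Condense 5-azidopentanal instead, expecting about 60–70%, although few examples support that range. Prepare it on a small scale behind a shield, wash out inorganic azide before contact with dichloromethane, acid or copper, and never distil it. Copper triflate in dichloromethane remains appropriate for triphenyl phosphite, for 16 hours at room temperature with no added reductant. Reduce the product with polymer-supported triphenylphosphine in THF containing water for about 72 hours. Filter, and confirm by infrared spectroscopy that the azide has gone before attaching the ligand to the beads.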